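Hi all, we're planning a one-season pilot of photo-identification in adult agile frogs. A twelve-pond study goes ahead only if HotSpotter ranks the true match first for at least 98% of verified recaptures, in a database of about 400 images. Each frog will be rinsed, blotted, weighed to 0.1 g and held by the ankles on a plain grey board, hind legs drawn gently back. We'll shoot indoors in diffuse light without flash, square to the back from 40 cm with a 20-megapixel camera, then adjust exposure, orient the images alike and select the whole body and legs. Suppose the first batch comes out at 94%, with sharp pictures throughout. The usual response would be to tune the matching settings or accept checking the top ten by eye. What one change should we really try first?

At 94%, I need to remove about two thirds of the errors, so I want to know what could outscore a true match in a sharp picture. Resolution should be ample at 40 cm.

Can so large a share of the errors be removed using the pictures I already have? Tuning might help if the true markings are recorded cleanly and merely scored badly, but with only a handful of failures I could easily fit the settings to this batch. Checking the top ten leaves the first-rank rate unchanged. If the markings are recorded differently at each capture, I need different pictures, and sharpness does not tell me whether that is so.

The stated facts cannot settle it, and here I rely on what has been found experimentally about frog identification. Frogs photographed in air, even blotted and shaded, show sheen and tiny shadows from skin and muscle, which can cost several percent of first-rank matches. Holding them under water removes most of this interference, while letting them swim loses the benefit because the pose varies. That knowledge is narrow, but it covers adult agile frogs indoors within one season.

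I would first switch to photographing each frog briefly submerged in a plain tray, barely covered by clean, still, amphibian-safe water, with the same ankle hold and diffuse light. I would rinse it in a separate bath to keep debris out of the picture. Rerunning verified recaptures against about 400 such images, with unchanged settings, will show whether I have reached 98%.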